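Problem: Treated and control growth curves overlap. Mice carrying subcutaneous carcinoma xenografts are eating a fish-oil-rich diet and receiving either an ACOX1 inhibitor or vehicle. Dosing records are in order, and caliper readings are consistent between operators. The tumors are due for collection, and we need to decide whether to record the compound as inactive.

Measure surviving cancer before deciding. On this diet, ACOX1 inhibition can deplete cancer cells while fluid, necrosis and possibly stroma appear to maintain bulk. Bisect, drain and weigh each tumor, then scan whole pan-keratin-stained sections, locating necrosis on adjacent H&E. Working blind, divide the area of non-necrotic, keratin-positive cancer cells with intact nuclei by total tissue area, including necrosis and stroma but omitting skin, tears and cavities. Multiply by drained weight and compare arms, keeping size secondary. Evidence for this masking is limited, so check whether composition differs between your groups.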